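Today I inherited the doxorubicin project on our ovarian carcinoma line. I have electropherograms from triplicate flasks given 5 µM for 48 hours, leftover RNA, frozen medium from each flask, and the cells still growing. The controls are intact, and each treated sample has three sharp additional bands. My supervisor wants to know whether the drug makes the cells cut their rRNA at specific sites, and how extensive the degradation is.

I'm tempted to say yes, but clean cells on chemotherapy typically give diffuse fragments between 28S and 18S and below 18S. Mycoplasma can replace those with sharp bands and may exaggerate the degradation by an unknown amount. Triplicates would share an infection, and intact controls wouldn't reveal it.

1. I'll run Mycoplasma PCR on the saved medium and the growing cells. Everything depends on this. For now, my answer is that the bands may reflect contamination and support no mechanism.

2. If it's positive, I'll repeat with clean or cured and retested cells. A shift to smearing implicates infection. I'll pursue specific cleavage only if clean cells keep the bands. They might, since apoptosis and antiviral responses also make discrete fragments, and the evidence on infection is narrow.

3. I'll treat with 1–10 µM for 24–72 hours and extract untreated controls alongside. If those stay intact while smearing rises with exposure, handling damage is unlikely.

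4. I'll calculate the RNA disruption index as total abnormal peak area / (28S area + 18S area), keeping boundaries fixed, counting diffuse signal, and normalizing to matched controls. Published values use a proprietary algorithm, so mine may differ.

5. I'll choose doses leaving more than about 5 ng/µL of RNA and report anything too degraded to score. Omitting those samples would understate the effect.

6. I'll check fragment origin on northern blots with probes to both ends of 28S. Bacterial rRNAs near 1.5 and 2.9 kilobases could masquerade as fragments, although even host fragments could depend on infection.

7. I'll confirm death through counts below pretreatment numbers, failed regrowth in drug-free medium, and increased sub-G1 DNA. Cells can die with little disruption, so a low index won't prove survival.

If clean cultures show both disruption and death, I'll report the association without naming a nuclease or pathway.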